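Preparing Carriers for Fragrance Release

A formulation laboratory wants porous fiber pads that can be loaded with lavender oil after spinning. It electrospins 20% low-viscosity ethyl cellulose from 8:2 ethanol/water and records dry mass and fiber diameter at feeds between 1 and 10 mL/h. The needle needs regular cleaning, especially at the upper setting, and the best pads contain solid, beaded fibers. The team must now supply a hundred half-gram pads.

The telling detail is that a water-insoluble polymer is dissolved in a mixture that loses ethanol readily. Drying blocks a slowly fed needle, yet the same evaporation may solidify a very fast jet in flight. Treating 10 mL/h as the limit therefore overlooks a stable region at 100–150 mL/h, where fibers become porous, lose their beads, and vary less in width.

To reach it, spin downward through a 22 G needle at 15 kV toward a grounded collector 20 cm away. Use a fume hood and a pump rated for the back pressure. Step through 30, 60, 100, and 150 mL/h, tolerating interruptions along the way. A cone that recedes into the bore while jetting continuously signals success. Vacuum-dry and weigh ten-minute collections, image them, and check porosity in fibers cut under liquid nitrogen. Choose the greatest flow that reliably gives steady spinning and separate, bead-free fibers.

Expect roughly triple the surface area, with reduced strength. These expectations rest on a single formulation, and fragrance release needs its own measurement.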